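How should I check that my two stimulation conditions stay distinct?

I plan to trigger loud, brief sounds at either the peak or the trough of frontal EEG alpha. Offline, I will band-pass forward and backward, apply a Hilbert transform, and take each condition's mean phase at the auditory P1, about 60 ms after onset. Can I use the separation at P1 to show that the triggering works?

Use the separation at onset. With your pipeline, conditions that are on target at onset come out nearly in phase at P1, so you could end up retuning a working system. On those same trials, a causal estimate, which uses only past samples, leaves the means nearly opposite. A number that changes so much with the estimator cannot certify your trigger.

Run both estimates at both times. For the causal one, you can use the endpoint-corrected Hilbert transform. Fourier transform a raw window ending at the time of interest, zero the negative frequencies, and double the positive ones. Multiply by the complex response of a causal band-pass covering 0.75 to 1.25 times the participant's alpha frequency. Then invert the transform and read the angle of the last sample.

The causal P1 result will look more like what you intended, but that does not establish that it is closer to the real rhythm. Give both P1 results with their methods named. If both estimates are on target at onset, keep your trigger settings and your trials.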